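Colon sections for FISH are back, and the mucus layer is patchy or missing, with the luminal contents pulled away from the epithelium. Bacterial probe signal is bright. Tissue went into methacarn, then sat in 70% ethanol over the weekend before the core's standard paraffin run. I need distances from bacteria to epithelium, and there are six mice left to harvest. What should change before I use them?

Drop the 70% ethanol, the likeliest culprit, because water after methacarn can disrupt mucus. Standard processing usually starts in aqueous ethanol too.

Put unflushed, pellet-containing segments straight into fresh methacarn for about 24 hours. Wash twice in dry methanol for 30 minutes, twice in absolute ethanol for 20, and twice in xylene for 15, then infiltrate with paraffin. Arrange this with the core beforehand. Float sections only briefly.

First, stain spare existing sections with Alcian blue. Intact mucus there would implicate the FISH procedure instead. Then trial the new processing on a nonstudy mouse. If contents still detach, consider methacrylate resin embedding.

Counterstain for MUC2, and measure blind, only where pellet, mucus and epithelium remain in contact, since shrinkage gaps inflate distances.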